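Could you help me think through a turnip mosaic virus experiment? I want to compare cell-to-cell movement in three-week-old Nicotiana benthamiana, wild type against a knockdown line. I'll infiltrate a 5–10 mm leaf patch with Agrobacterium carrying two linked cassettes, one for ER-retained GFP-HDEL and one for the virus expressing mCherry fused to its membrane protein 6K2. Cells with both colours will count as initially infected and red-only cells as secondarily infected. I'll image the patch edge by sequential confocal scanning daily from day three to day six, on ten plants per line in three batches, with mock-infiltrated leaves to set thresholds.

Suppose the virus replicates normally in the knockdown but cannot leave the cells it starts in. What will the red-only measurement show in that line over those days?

The red-only count should stay at or near zero from day three to day six. The initially infected cells will show both colours, and their red signal may brighten as the virus replicates, but the red boundary will remain with the green one. In wild type, a red-only zone should appear and widen over those days.

Could 6K2:mCherry leak into neighbours without the virus? Free mCherry is small and soluble enough to pass through some plasmodesmata, but 6K2 is an integral membrane protein that anchors the tag in ER-derived replication vesicles. Transfer of those vesicles between cells is part of viral movement, which you have supposed is blocked. Any trace that escaped alone could not amplify, so it would not resemble the bright puncta and perinuclear structures of an infected cell.

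Because the cassettes are linked, cells transformed by Agrobacterium should receive both markers, and GFP-HDEL stays in those cells. Sequential scanning and your mock thresholds should leave only an occasional misclassified cell, with no advancing front.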